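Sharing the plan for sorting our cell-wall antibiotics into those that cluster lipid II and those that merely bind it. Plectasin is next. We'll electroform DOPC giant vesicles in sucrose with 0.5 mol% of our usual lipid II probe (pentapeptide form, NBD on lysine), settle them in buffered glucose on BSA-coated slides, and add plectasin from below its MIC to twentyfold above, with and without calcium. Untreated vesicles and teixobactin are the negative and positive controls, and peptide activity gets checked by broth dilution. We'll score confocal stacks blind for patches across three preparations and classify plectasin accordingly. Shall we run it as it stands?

I'd start with what a vesicle without patches would mean. At 0.5 mol% and about 0.7 square nanometres per lipid, each leaflet carries roughly 7,000 probes per square micrometre. A confocal spot therefore already contains several hundred. If plectasin gathered them into assemblies of ten or twenty, each spot would still hold dozens of assemblies, and diffusion would smooth the image further. Nearly all the lipid II could be clustered while the membrane looked uniform. Teixobactin shows that you can see large domains, but says little about small oligomers or an evenly spread layer.

Too little peptide seems a lesser worry, since you go well above the MIC and a sparse vesicle suspension offers little target to deplete it. Calcium dependence is covered, and broth dilution will catch inactive material. However, that tests plectasin against native lipid II. Teixobactin grips the pyrophosphate and first sugar, largely ignoring the stem peptide, whereas plectasin also contacts the start of the stem, close to your labelled lysine. With NBD on every target molecule, any disturbance of binding or packing would affect every subunit, and your positive control wouldn't reveal it. I can't say that the label does interfere, but it would push the result in the same direction as the resolution limit.

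So I see a substantial risk of calling plectasin a mere binder when it actually assembles on its target. Reproducible patches would be informative, but I'm quite sure their absence could not support that classification.

I wouldn't run it as the sole deciding test. Keep the imaging, but record uniform vesicles as unresolved, and settle that outcome by atomic force microscopy in liquid on supported bilayers containing unlabelled lipid II, with and without calcium.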